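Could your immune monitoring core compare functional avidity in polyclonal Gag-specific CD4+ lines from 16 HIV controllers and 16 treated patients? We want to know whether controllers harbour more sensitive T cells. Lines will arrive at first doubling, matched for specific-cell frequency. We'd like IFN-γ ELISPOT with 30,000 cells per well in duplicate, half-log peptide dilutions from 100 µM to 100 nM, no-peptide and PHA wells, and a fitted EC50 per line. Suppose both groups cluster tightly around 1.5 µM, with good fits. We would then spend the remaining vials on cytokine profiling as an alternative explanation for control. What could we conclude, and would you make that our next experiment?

An EC50 from a polyclonal line describes where the bulk of its responding cells switch on. Controllers could have the same bulk as treated patients while also carrying a minority of far more sensitive cells. If 5% of the specific cells responded at 1 nM, they would barely move a midpoint of 1.5 µM, yet they might be the cells that matter when antigen is scarce.

The proposed series would struggle to reveal them. With a Hill slope near one, the main population still gives about 6% of its maximum at 100 nM, your lowest dose. A sensitive minority would be fully active in every peptide well, adding a small constant that the fit could absorb into its baseline or slope. With a plateau of, say, 200 spots, that is ten extra spots on top of about twelve, measured only in duplicate. Good fits and tight clustering would therefore be compatible with either answer to your question.

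Matching specific-cell frequency removes the concern that one group simply has more responders, and using lines at first doubling limits, though does not eliminate, selection in culture. The no-peptide and PHA wells establish background and responsiveness. None of these tells you what happens below 100 nM. You could conclude that the dominant IFN-γ-producing populations have similar avidity, but not that controllers lack more sensitive cells.

I would put an extended titration ahead of cytokine profiling, ideally building it into the first run to save vials. Continue the dilutions to about 10 pM, with extra replicates of the low-dose and no-peptide wells so that a few spots can be distinguished from background. Then compare, donor by donor, the fraction of the maximal response persisting at low nanomolar doses. If controllers retain more, use the remaining vials to characterise those cells. If both groups fall to background together, move on to cytokine profiling.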